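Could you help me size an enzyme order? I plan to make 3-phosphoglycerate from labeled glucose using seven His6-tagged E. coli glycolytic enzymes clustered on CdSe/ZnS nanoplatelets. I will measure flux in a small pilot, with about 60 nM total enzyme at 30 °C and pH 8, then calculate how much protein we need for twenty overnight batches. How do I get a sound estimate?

The flux of these clusters depends on the order in which the enzymes meet the particles. Pathway order gives more than premixing, and reverse order gives less, so a premixed pilot could lead you to buy too much protein.

First set the enzyme ratios by simulating the cascade with kinetic constants measured on the particles, which can nearly double output. Put all the nanoplatelets in buffer, titrating around 1.25 nM because an excess lowers flux. Add the first enzyme, mix gently, wait 10 minutes, and continue down the pathway. Incubate for at least 3 hours at 4 °C in the dark, then add glucose and cofactors. Avoid vigorous shaking during the reaction.

Results differ between labs, so measure your own gain in the pilot. Make three independent preparations each of pathway-order, reverse, premixed and portioned-particle assemblies, the last receiving a seventh of the particles before each enzyme. Match amounts and incubation, and include a particle-free control.

Keep the premix only if no ordered assembly beats it by more than the variation between preparations. Then calculate your purchase from the overnight yield of the exact procedure you will use in production.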